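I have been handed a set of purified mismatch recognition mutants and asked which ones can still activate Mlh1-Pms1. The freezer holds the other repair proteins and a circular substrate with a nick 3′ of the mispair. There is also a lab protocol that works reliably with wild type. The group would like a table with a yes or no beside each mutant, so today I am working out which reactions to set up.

One buffer cannot give me a trustworthy yes. An ordinary 100 mM KCl can completely hide an activation defect that shows at 140 mM. Even an endonuclease-dead control would not warn me, because the misleading repair still needs Mlh1-Pms1.

So each mutant goes beside wild type at both concentrations. I will calculate total salt at each stage as Σ(concentration × volume added)/reaction volume, counting protein storage buffers, and equalize the tubes. Exo1 must stay low enough that little repair survives without Mlh1-Pms1.

I also need direct nicking measurements at those same two totals. That means leaving out Exo1, RPA and polymerase, running a denaturing gel and probing the nicked strand.

My table will give (mutant − background)/(wild type − background) for each assay and salt, from at least three experiments. A ratio that drops as salt rises marks a salt-sensitive defect.

The evidence for 140 mM is thin, so if wild type weakens there, I will use the highest intermediate concentration that preserves its activity. Any yes remains provisional until it is checked in cells.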